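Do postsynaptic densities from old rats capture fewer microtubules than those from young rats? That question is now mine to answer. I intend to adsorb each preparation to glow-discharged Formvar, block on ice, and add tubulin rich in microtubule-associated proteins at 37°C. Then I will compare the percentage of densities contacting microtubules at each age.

Above all, I need density-sized latex beads in every session, blocked and scored exactly like both age groups. Formvar retains growing microtubules despite a quick cold block, so two similar percentages could both be mostly background. I will also reblock every grid in 10% goat serum with protease inhibitors for 15 minutes at 37°C. That gives partial relief, though longer cold blocking might match it. I will set each group's percentage beside the bead percentage, and interpret an age difference as altered capture only if one or both groups clearly surpass the beads.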